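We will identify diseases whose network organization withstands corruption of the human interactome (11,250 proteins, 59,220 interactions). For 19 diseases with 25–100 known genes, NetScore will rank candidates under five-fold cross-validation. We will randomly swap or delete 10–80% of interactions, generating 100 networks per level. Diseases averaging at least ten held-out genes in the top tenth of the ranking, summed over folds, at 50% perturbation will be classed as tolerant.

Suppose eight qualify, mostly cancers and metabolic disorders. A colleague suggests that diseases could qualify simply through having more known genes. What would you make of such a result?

I would not accept these eight diseases as having unusually tolerant network organization. Your colleague is right, because the criterion is an absolute count and the number of known genes varies fourfold.

Across five folds, each known gene is held out once. A completely random ranking puts a tenth of them in the top tenth, so a disease with 100 genes averages ten hits by chance and already sits at the threshold. A disease with 25 genes averages 2.5 and must recover 40% of its genes, four times the chance rate, to qualify. A large disease retaining almost no signal could therefore pass, while a small one retaining threefold enrichment would fail. Averaging over 100 networks makes this bias more reproducible without reducing it.

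Having more seeds may also help NetScore somewhat, but the counting rule alone is enough to produce the result. Cancers and metabolic disorders are heavily studied and tend to have long gene lists, so their predominance is what this bias would predict. Some may truly be robust, but this classification cannot tell you which.

The criterion also ignores starting performance. A disease falling from 60 hits to 12 would be called tolerant, while one holding steady at nine would not.

You can repair the analysis largely with the rankings you already plan to generate. Express recovery as the fraction of held-out genes in the top tenth, or as AUC, and measure how much of the unperturbed performance above chance survives at each perturbation level. Restrict this to diseases that are clearly above chance initially. Then repeatedly subsample every disease to 25 genes and compare with random gene sets matched for size and degree. If cancers and metabolic disorders still decline more slowly, you would have grounds to attribute their tolerance to network organization.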